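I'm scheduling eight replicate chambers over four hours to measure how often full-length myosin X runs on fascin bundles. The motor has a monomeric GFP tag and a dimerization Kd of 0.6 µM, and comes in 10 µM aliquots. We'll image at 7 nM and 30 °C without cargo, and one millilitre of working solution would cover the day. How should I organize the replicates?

With a shared working solution, your replicates would differ in how long they had spent below the Kd. Complexes formed at high concentration decay after dilution, so nominally identical samples can be different points on a time course.

Your first chamber could inherit much of the stock's 84% dimer, while the last might approach 2%. You could mistake that decline for scatter, or average it into a misleadingly low frequency.

Native myosin X does give enough runs without cargo or forced dimerization when it goes straight from concentrated stock into the assay. Surviving dimers are probably responsible, but their lifetime is unknown. Schedule eight separate dilutions, each made from 10 µM once its chamber is ready and loaded immediately. In a pilot chamber, follow runs per actin length per minute in unbleached fields to find the usable interval. Then record every replicate over that same interval after mixing.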